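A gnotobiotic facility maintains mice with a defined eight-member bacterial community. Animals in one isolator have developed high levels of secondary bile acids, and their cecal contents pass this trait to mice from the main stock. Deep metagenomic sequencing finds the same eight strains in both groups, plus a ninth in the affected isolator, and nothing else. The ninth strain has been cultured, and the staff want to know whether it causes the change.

A single isolate can fail where whole contents succeed if the contents bring partners that the recipient lacks. When that is possible, the better recipient is an affected-colony mouse whose trait has been removed with an antibiotic.

Here, call the eight shared strains C and the ninth X. Affected mice carry C + X, and stock mice carry C. Giving stock mice cecal contents produces C + X, and giving them the pure culture also produces C + X. Any microbial partner that X uses in the donor must belong to C, which the recipient already has. Antibiotic treatment would only disturb a background that is already matched.

The ordinary experiment is therefore the right one. Gavage stock mice with X, saline or affected cecal contents, and house the groups separately. Confirm colonization by qPCR and measure bile acids at the same time in all groups. Calculate (X group − saline group) / (contents group − saline group). A value near one means that adding X accounts for the transferred trait, while a value near zero despite donor-level colonization counts against it.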